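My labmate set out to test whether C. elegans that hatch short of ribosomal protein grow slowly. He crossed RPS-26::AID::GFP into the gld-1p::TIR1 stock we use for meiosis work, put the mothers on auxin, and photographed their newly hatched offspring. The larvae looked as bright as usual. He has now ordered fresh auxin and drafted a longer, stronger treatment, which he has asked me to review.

His next step should be a new cross. Even lifelong maternal exposure to 1 mM auxin can leave hatchling RPS-26 unchanged with gld-1p. He should use sun-1p::TIR1, which is active in early embryos as well as the germline, and treat L4 mothers with 250 µM for 24 hours at 25°C. This advice rests on one protein, so he should quantify hatchling fluorescence per area against untreated controls. Success means only about a tenth less signal, easily missed by eye. That suffices to slow growth in the first hours, before levels rebound during L1.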